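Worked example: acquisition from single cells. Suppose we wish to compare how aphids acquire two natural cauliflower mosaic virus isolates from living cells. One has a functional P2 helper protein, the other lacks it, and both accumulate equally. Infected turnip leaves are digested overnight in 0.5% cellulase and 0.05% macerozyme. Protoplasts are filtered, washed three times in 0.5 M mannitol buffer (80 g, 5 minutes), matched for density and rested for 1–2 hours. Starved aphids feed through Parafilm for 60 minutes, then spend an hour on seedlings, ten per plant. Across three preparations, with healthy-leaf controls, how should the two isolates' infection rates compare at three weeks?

The virus begins inside leaf cells, at equal levels for both isolates. Most virions lie in viral factories, while P2, where present, is stored in transmission bodies. Digestion removes the walls but leaves these structures inside surviving protoplasts. Handling can temporarily disperse transmission bodies, and the rest period allows them to recover.

Cells that break release their contents into the medium, raising the possibility that aphids acquire virus from there. Filtration removes large debris, and three spins at 80 g collect protoplasts while leaving free virions and soluble P2 in the discarded liquid. Some further breakage will occur during resting and feeding, but the released material is greatly diluted. To dominate acquisition, it would have to supply both active P2 and virions at levels rivalling those met inside a punctured cell. That is unlikely in a mostly intact preparation, and feeding on the final supernatant would check it. Leakage also could not rescue the deficient isolate, whose suspension contains no P2.

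At the stylet, the two isolates part ways. P2 links virions, through their associated P3, to receptors at the stylet tip. Without it, virions may be swallowed, but they are not retained where they can be inoculated. This virus does not circulate through the aphid into its saliva, so swallowed particles are a dead end. Retained particles are released during probing of the seedling, and three weeks is normally enough for symptoms to appear.

The isolate with functional P2 should therefore infect a substantial fraction of seedlings, while the isolate lacking P2 should infect none or almost none, like the healthy-leaf controls. The exact positive rate depends on protoplast quality and aphid behaviour, but the contrast should hold across all three preparations and reflects helper-dependent acquisition from living cells.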